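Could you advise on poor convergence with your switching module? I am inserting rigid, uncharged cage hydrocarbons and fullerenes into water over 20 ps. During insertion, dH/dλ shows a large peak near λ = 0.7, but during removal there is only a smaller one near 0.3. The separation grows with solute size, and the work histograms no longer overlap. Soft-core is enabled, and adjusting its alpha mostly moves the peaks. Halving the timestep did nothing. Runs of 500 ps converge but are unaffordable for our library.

This looks like hysteresis in cavity formation. On insertion, water occupies the softened solute until repulsion expels it all at once, while on removal the cavity collapses late. The barrier grows with solute size, and alpha mostly changes where you cross it.

I'd keep soft-core and try enveloping distribution sampling (EDS) coupling with negative s:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]

Measure the mean μ and standard deviation σ of ΔU = U_B − U_A in both end states, checking that singular overlaps don't dominate. Set E = (1−λ)μ_A + λμ_B and start with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). This pulls ΔU toward E, so lingering water strengthens the coupling and opens the cavity earlier. Include the changing offset in the work, and add μ_B to the A-to-B BAR estimate. It may not suffice for fullerenes, so check dissipation and overlap against your linear runs.

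If overlap stays poor, expand a repulsive sphere acting on water oxygens until it encloses the solute, couple the solute inside it, then remove the sphere. Run at constant pressure, slow the growth at larger radii, and include all three stages in the free energy. For a library, calculate the sphere's free energy against radius once, using equilibrium windows, and save snapshots. Each compound then needs only the switch from a matching cavity.

Either route may need custom or tabulated potentials. Try 20 to 50 ps each way with BAR, and validate a small and a large cage against your 500 ps results.

Water trapped inside the fullerenes could also contribute. Count interior waters in the final insertion frames and see whether they track high work values. Starting from an empty cavity prevents this.

If you can only alter the schedule, spend most of a 100 to 200 ps switch between λ = 0.2 and 0.8, though expect a smaller gain.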